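A reproductive biologist would naturally assume that you replace a missing signal on the day it normally appears. For LIF, which triggers implantation in mice, that's day four. But in gland-deficient mutants with a sluggish progesterone response, the uterus isn't listening until day five. Inject on schedule and you'll declare a rescuable animal beyond help.

Now take morpholinos, small synthetic strands that alter RNA splicing. Experience in flat cultures says to look within days. In mature retinal organoids, the effect can still be mounting at four weeks, possibly because they enter slowly and linger. Look early and you'll throw out a good reagent.

Both experimenters have used somebody else's clock, and it ran too fast.

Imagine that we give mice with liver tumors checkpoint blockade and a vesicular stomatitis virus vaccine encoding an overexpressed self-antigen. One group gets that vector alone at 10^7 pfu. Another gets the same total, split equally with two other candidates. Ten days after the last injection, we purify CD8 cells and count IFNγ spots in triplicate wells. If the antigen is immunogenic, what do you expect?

Ask whose clock says ten days. It belongs to the antiviral response, and a slower process read by that clock will be caught before it has much to show. Our self-reactive T cells resemble the late uterus and the organoid, in timing though not in mechanism. So don't be surprised by a weak positive with the single vector and nothing with the pool. You might decide that the antigen is poor, or that pooling abolishes its effect.

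Yet at either dose, this kind of CD8 response can grow from day 10 to day 30, just when you'd expect contraction, and the pooled dose can turn positive. We don't know why, or how many antigens behave this way. So let a harvest at about day 30 decide, with irrelevant-antigen controls matched for date, total dose and blockade. Keep your original plating density, add a lower one in case counts climb, and never drop a candidate on day 10 alone.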